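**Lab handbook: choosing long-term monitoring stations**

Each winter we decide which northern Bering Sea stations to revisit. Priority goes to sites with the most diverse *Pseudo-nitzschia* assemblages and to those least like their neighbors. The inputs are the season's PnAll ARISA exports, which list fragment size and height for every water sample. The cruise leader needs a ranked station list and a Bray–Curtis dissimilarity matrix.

Sort every peak into confirmed target, known non-target or unassigned, and base the ranking and matrix on confirmed targets alone. PnAll amplifies *Fragilariopsis oceanica* within the *Pseudo-nitzschia* size window, so an unsorted export can win a station ship time on the strength of the wrong genus.

1. **Correct sizes using sequenced products.** Offsets vary between laboratories. Keep 1 bp bins because some targets lie very close together.
2. **Mark the targets.** These are *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). Expect the final pair to run one base above sequence length. A 150 bp peak can also be *P. australis*.
3. **Set aside everything else.** Record 190 bp as *F. oceanica* and other sizes as unassigned, because other cold-water genera may amplify too. Log both categories as separate percentages of total signal.
4. **Rank by confirmed richness.** Score *P. seriata* once, as its peaks are genotypes, and list an upper value including unassigned peaks. Admitting *F. oceanica* would inflate a count of one or two species by 50–100%.
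5. **Build the matrix from target proportions.** Divide each target height by the sample's total target height. Otherwise, a sample with half its signal at 190 bp has every target share halved, and identical assemblages look different. Omit samples without targets, whose richness is zero and proportions undefined.
6. **Test the shortlist.** Rerun with unassigned peaks in the counts and denominators, and sequence those that change the selection.
7. **Maintain the size list.** Sequence common peaks at first use and periodically, and check available local diatom sequences for primer matches and product lengths. A new region needs its own verified list.
8. **Record the conventions.** Comparisons between years need matching signal measures, cutoffs and denominators. Our proportions represent amplified ITS1 copies, and their agreement with cell counts remains untested.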